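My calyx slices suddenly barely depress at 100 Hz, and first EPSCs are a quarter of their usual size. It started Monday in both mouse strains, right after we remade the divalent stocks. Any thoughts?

Your ACSF probably has too little calcium or too much magnesium. Either lowers release probability, which shrinks the first EPSC and leaves enough vesicles to flatten the train. These are the likely mistakes, in order:

- The calcium stock is weak, through a dilution error, damp powder or the wrong hydrate. Weighing calcium chloride dihydrate (147 g/mol) as anhydrous (111) gives 1.5 mM instead of 2. That matters because release depends steeply on calcium, although quarter-sized EPSCs suggest something nearer 1 mM.
- The stocks were swapped or made at a different molarity. A swap turns the usual 2 mM calcium and 1 mM magnesium into 1 and 2, which would fit well. Check too that nobody followed the low-calcium slicing recipe.
- The magnesium stock is too strong. Weighing anhydrous magnesium chloride (95 g/mol) as hexahydrate (203) roughly doubles it.

The quickest test is to record a cell in the current ACSF, then wash in ACSF made with commercial 1 M solutions or another lab's working stocks. Give a 100 Hz train every 30 seconds. Amplitude and depression should return together within about ten minutes. If they do, replace both stocks, since that is quicker than finding the culprit. For 100 ml of 1 M, use 14.7 g of calcium chloride dihydrate or 20.3 g of magnesium chloride hexahydrate from fresh bottles. Both absorb water, so buying solutions helps prevent a repeat.

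If good stocks don't rescue it, look for cloudiness or deposit in the reservoir, because calcium precipitates in poorly gassed bicarbonate solution. Remake the ACSF from scratch, bubble with carbogen for 10 to 15 minutes before adding calcium, and confirm a pH of 7.3 to 7.4 and your usual osmolarity. Normal osmolarity won't rule out a divalent error this small.

Flag everything recorded since Monday, warn anyone sharing the stocks, and save a sample of the suspect ACSF. A blood gas analyser can compare its ionised calcium with a good batch in minutes.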